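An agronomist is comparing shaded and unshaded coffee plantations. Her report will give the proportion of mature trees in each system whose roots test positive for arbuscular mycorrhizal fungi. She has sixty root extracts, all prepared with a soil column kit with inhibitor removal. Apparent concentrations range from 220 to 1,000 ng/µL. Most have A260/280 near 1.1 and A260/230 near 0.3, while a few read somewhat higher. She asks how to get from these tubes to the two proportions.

Each proportion is the number of positive trees divided by the number with an interpretable test. Excluding extracts on their ratios would remove most of that denominator, and could bias it if root chemistry varies with shade. The origin of the readings shows why exclusion is unnecessary.

The instrument reports R = D + X, where D is the DNA concentration and X is other absorbing material counted as DNA. Phenolic-rich roots can make X large and both ratios low. Neither ratio reveals whether that material inhibits Taq.

Diluting by R/20 and using 2 µL delivers 40 × D/R ng of DNA. Even if only a tenth of the reading were DNA, the reaction would receive 4 ng, normally ample for a short, multicopy target in well-colonised roots. Meanwhile, the filter has removed inhibitors and dilution weakens those remaining. Most of these extracts should therefore work. The same cannot be assumed of CTAB extracts, even with slightly better ratios.

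1. Keep all sixty extracts and dilute each by R/20, which here means 11–50-fold.
2. Assemble 25 µL Taq reactions with 2 µL of diluted extract and 1 µM each of AMV4.5NF and AMDGR. Include a no-template control.
3. Run 35 cycles, each with 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.
4. Count a distinct band near 300 bp as positive if the control is blank. Ignore tiny, faint products, and sequence representative bands to check identity.
5. Repeat failures with more and less template, and with added amplifiable DNA. If the spike fails too, the sample is inhibited and remains unresolved. If only the spiked reaction works, record the target as not detected.
6. For each system, divide positives by positives plus non-detections, and report unresolved samples separately.

Evidence for this approach is narrow and does not cover weakly colonised roots, so stain roots from some negative trees as a check. The proportions describe detection and do not measure fungal abundance.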